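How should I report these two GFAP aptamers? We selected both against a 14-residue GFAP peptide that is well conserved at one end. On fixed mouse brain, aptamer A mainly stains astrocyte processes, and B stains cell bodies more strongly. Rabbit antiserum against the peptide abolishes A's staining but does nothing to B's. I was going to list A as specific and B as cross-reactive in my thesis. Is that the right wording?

The conserved end of your peptide matters here. Conserved stretches can be poorly immunogenic, so the rabbit may have responded mainly to the other end. Aptamer selection has no such bias, and 14 residues can accommodate two epitopes. B might therefore bind GFAP at a site your serum never covers, however much you add. Call it unresolved until you have done the following.

The key experiment asks whether B and the antibodies can occupy the peptide together.

1. Bind antibodies from the serum you used for blocking to protein A beads, wash, and split the beads.
2. Give one portion 3 µM peptide for an hour and the other buffer. Wash three times to remove free peptide.
3. Incubate samples of each with 1 µM B for an hour. Run A separately as the negative control. Pre-immune beads are useful for revealing nonspecific peptide sticking.
4. Wash three times, elute in 0.15 M NaOH, and neutralise with equimolar HCl.
5. Run replicate real-time PCRs with a standard curve, and divide copies recovered with peptide by copies recovered without.

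If B is enriched and A remains near background, separate epitopes are supported. There is no established cutoff.

Now check what B sees in brain. Pre-incubate 250 nM B with 12.5 µM recombinant GFAP, leaving the protein present during staining. The signal should weaken. Treat an aptamer against an unrelated protein identically, since its staining should survive unless GFAP binds DNA generally. Also use B for a pull-down from brain homogenate and blot with a GFAP antibody.

The differing patterns could reflect epitope exposure, so see whether heat-induced antigen retrieval brings them together.

If the tests agree, write "consistent with an epitope left uncovered by the antiserum". If they fail with working controls, cross-reactivity becomes likelier. There is little evidence on how common incomplete coverage is, and these tests neither map the site nor exclude other targets. Stain knockout brain if you can.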